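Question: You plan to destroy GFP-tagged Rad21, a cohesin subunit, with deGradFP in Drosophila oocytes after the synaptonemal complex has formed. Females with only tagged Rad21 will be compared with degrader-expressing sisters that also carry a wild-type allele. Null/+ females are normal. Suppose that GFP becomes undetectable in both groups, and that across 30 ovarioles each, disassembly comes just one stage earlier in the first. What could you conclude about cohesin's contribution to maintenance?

Model answer: A small shift suggests a failed degrader, but the disappearance of GFP argues against that.

More important is that the reference group undergoes a substantial intervention, and nobody is left untreated. Whatever that intervention does in the same direction as the treatment drops out of the difference. Artificial saliva, used to carry test extracts onto oral cell monolayers, can itself raise an inflammatory signal for unknown reasons, masking the response to the extract.

Here the sisters also incorporate tagged Rad21 and then lose it. Normal null/+ females offer no reassurance, since nothing they assemble is later destroyed. If an attachment needs several intact cohesins, which is unproven, losing some could break it. The result would therefore support a role in maintenance, but one stage may understate that role.

Destroying one allele's product can destabilize a structure even when one gene copy normally suffices, and this baseline can hide roughly half the effect. Findings vary among laboratories, so test it in these stocks. Score the induced sisters as a partial-loss group, and compare each group by Mann-Whitney test with siblings of the same Rad21 genotype lacking the degrader. Confirm that these negative controls agree with null/+ females and with females expressing the degrader over purely wild-type Rad21.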